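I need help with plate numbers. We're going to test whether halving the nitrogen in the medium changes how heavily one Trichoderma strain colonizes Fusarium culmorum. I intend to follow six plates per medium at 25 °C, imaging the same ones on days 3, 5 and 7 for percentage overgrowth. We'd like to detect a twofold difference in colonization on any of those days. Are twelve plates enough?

Before counting plates, ask whether the measurement has to move when the quantity does. An area needn't, because material can double by filling in or by building up out of sight. Replication reduces scatter, but it can't recover a change that the readout doesn't register.

In your cultures, Trichoderma could grow more densely on one medium, or extend farther along the agar under the Fusarium, with little change on top. Whether nitrogen does this is unknown to me, but you could get a very precise null result despite a twofold difference.

You need Trichoderma DNA counts from entire colonies, and that changes the arithmetic because each plate can be harvested only once. Six replicates on two media at three dates require 36 plates.

On each date, photograph that day's set and collect everything inside the Fusarium outline, down to the agar. Weigh, freeze and homogenize each harvest, and extract a weighed portion. Quantify by absolute qPCR with Trichoderma-specific primers and tenfold standards, then scale to copies per colony.

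Treat six as provisional until a small pilot gives you the between-plate standard deviation of log10 copies. Use that in a power calculation for a difference of 0.30, which is twofold, counting plates and not qPCR wells as replicates.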